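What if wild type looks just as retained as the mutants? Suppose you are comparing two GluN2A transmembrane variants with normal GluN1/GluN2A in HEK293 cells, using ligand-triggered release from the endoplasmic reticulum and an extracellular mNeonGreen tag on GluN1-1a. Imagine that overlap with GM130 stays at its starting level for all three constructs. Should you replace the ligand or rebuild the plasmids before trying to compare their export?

Look at the cell surface before replacing anything. A flat Golgi signal is compatible with successful release, because GluN1/GluN2A in HEK293 cells reaches the surface in about an hour without measurably gathering there. Laboratories report differing results, so verify the pattern in your culture.

Add 1 µM ligand and sample wild type at 0, 15, 30 and 60 minutes. Fix one set for seven minutes in 4% paraformaldehyde, label it unpermeabilized with anti-mNeonGreen and a differently colored secondary, and refix. In a parallel set, measure mean receptor intensity inside the Golgi relative to outside. Include GluN1/GluN3A, whose Golgi signal should climb by about 30 minutes.

Release and staining need attention if that control fails to climb or nothing surfaces. Otherwise, ligand-dependent surface labeling shows that export works and overlap is missing it.

In that case, keep your reagents. Stain both variants at 60 minutes alongside no-ligand controls, divide background-subtracted surface signal by each cell's native mNeonGreen, and compare them with released wild type.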